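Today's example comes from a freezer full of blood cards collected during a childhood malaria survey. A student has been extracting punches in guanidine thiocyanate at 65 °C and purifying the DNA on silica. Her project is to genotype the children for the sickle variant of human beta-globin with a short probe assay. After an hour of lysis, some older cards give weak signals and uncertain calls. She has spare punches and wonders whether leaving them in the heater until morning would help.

Most people would first try the longer incubation and see whether the human signal improves. Here that is a sensible thing to do.

Recall when it would get you into trouble. If you are looking for scarce Plasmodium DNA in dried blood, a night in guanidine thiocyanate at 65 °C can erase the parasite signal even as human DNA recovery rises. The human control then makes a failed extraction look like a true negative. For that job, you keep lysis to one or two hours and optimise on the parasite target.

Now look at what this student is measuring. The cards came from a malaria survey, but beta-globin is a human gene. The DNA whose recovery she checks is the DNA she wants to genotype. No second organism's DNA has to survive for her answer to be right.

So she can optimise in the ordinary way. First, she takes matched punches from a few cards, including some weak ones. Second, she lyses one set for an hour and the other overnight, with the tubes tightly closed and a blank alongside each set. Third, she binds, washes and elutes both sets identically, keeping the elution volume the same. Fourth, she runs the beta-globin assay in duplicate, with known genotypes as controls.

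Fifth, she compares the results. If amplification is efficient, the fold gain is about two raised to the power of the one-hour Ct minus the overnight Ct. One cycle earlier means about twice the template. She also checks that the genotype clusters separate cleanly, that the known samples are called correctly and that the blanks remain negative.

If overnight lysis gives stronger signals and clean calls, she should adopt it and process the remaining cards. She has tested the change on the very target her project depends on, and that is all the justification she needs.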